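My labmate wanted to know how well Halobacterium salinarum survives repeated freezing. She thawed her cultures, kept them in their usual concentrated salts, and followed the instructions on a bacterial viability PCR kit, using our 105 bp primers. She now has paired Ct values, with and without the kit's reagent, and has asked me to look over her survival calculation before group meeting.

Her calculation probably overstates survival, since concentrated salt and apparently the S-layer restrict the reagent, propidium monoazide. She should repeat the treatment on spheroplasts, made by ten minutes with 5 mM EDTA in 2 M NaCl, 25 mM KCl and 15% sucrose. Healthy cells withstand this and still exclude dye, though she must check thawed survivors against plating. She also needs an amplicon around 580 bp. Dead cells should then lag by more than ten cycles. Keeping her primers would leave about three, and dropping EDTA about six.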